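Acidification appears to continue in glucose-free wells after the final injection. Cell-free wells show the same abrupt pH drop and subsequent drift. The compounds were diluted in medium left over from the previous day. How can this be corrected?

The likeliest cause is a pH mismatch between the injection solution and the assay medium. Because cell-free wells show it too, the signal is chemical. Lightly buffered medium can shift overnight through CO₂ uptake, and the compounds can shift it further.

Prepare fresh medium on the day and use the same batch for wells and injections. Adjust it to pH 7.4 at 37°C, then check each injection solution again after adding the compound. Keep the loaded cartridge out of CO₂ incubators.

To confirm, inject old medium, fresh medium, vehicle and freshly diluted compound into separate cell-free wells.

- If only old medium causes the drop, fresh medium is the whole fix.
- If fresh compound does, recheck its pH and buffer content. Concentrated 2-deoxyglucose is a common offender, so dissolve it directly in assay medium and adjust it warm.
- If vehicle does, use a more concentrated stock to reduce the solvent.

For the existing data, subtract cell-free wells that received identical injections, checking that the software has not already done so, and exclude the first reading after injection. If the drift varies between blanks or rivals the cellular signal, repeat that measurement. Earlier readings remain usable if their blanks were flat. Some residual acidification without glucose is normal, from glycogen breakdown or, if respiration is uninhibited, CO₂.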